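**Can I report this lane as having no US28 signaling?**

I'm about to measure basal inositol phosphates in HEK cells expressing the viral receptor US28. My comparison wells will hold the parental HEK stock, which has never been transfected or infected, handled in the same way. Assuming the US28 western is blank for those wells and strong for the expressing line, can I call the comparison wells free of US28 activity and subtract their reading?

Yes, you can. A blank lane is misleading when cells carry US28 and its expression has merely been turned down. Inducible HEK cells keep a substantial inositol phosphate signal after losing most of the protein, and infected glioblastoma cells keep most of theirs when a replication block makes the band vanish. Cells like those have to be tested against a receptor-null control.

Your parental stock already is that control. US28 is a viral gene, and these cells have never received it, so there is no receptor to signal below the antibody's detection limit. You don't need to make a knockout or run an expression titration to establish that.

The parental wells will still give some counts, because cells turn over inositol lipids through their own pathways. That is the background you want to remove. Express each well's inositol phosphate counts as a fraction of total incorporated label, and confirm that the expressing line lies above the parent. Then subtract the parental value and report those wells as having no US28 signaling.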